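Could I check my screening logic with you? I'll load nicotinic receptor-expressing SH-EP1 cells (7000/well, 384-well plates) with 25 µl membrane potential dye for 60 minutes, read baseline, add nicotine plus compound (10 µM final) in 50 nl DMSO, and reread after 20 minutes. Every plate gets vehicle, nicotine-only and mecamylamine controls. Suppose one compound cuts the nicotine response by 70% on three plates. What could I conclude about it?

My first thought is the solvent, since DMSO can disturb membranes and dye fluorescence. But 50 nl in 25 µl is only 0.2%, and I would expect trouble over 20 minutes to need something nearer 1% or more. With the same DMSO volume in the vehicle and nicotine-only wells, any small effect is shared. It can't plausibly explain a 70% loss with one compound.

Next I ask what else could lower this signal. The dye reports membrane voltage, which is a step removed from receptor opening. A compound could reduce the response by blocking the receptor, but also by changing other conductances, damaging the cells or quenching the dye. Because the baseline is read before the compound arrives, subtracting it won't remove those effects, and they would repeat on all three plates. Mecamylamine shows that the nicotine signal depends on the receptor, but doesn't show where another compound acts. Simple light absorption at 10 µM is unlikely to be large enough, whereas a membrane-active compound or one that interacts with the dye could be. That is the usual limit of a primary screen, and nothing here particularly points to it.

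So I would conclude that you have a reproducible hit that inhibits the nicotine-evoked membrane potential signal by about 70% at 10 µM, making it a candidate nicotinic antagonist. I wouldn't translate that into 70% of receptors blocked, or infer a mechanism, since competition, channel block and enhanced desensitisation can look alike at 20 minutes. I'd next run a concentration series, test the compound without nicotine, and try it against a receptor-independent depolarisation such as raised potassium. If it leaves the resting and potassium signals alone, action at the receptor becomes the natural reading.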